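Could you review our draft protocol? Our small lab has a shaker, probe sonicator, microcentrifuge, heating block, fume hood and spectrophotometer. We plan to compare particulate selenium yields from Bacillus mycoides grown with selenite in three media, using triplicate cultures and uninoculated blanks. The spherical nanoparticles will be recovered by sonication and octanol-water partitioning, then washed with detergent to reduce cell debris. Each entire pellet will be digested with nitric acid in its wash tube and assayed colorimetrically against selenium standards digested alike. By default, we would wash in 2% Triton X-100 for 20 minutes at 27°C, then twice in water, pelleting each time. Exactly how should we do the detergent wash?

A mild Triton wash is meant to dissolve membranes and release loosely bound material while leaving dense, insoluble particles to be pelleted. Since we are measuring total selenium in the pellet, we need the wash to retain the particles, remove dissolved selenium and leave nothing that upsets the assay.

Triton can strip some of the organic coat from biogenic particles and let them aggregate, though results on detergent-induced aggregation differ between labs. That would matter for sizing or activity measurements, but elemental selenium will not appreciably dissolve in 20 minutes at 27°C. Because we digest the entire pellet in its wash tube, clumps and material stuck to the wall within reach of the acid still count.

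Could we lose particles in the supernatant? Selenium is over four times as dense as water, and 2% Triton adds little viscosity. At about 16,000 g, Stokes' law gives roughly two minutes for a 100 nm sphere to cross the tube and seven for a 50 nm sphere, so an ordinary hard spin suffices. We are also far below Triton's cloud point, so no separate detergent phase will carry particles away.

Next we consider what remains. Triton will not clear Bacillus wall fragments or spores, whose abundance may differ among media. They would bias a weighed yield, but their organic selenium should be minor beside the elemental deposits. Three successive washes, each leaving perhaps 20 µL of a millilitre, dilute residual selenite about 100,000-fold. The two water washes likewise bring Triton below 0.001% before digestion. The uninoculated blanks cover abiotic reduction by each medium, and the standards share the acid treatment.

None of these is likely to distort the comparison, so we can keep the default. We resuspend each pellet in 1 mL of 2% Triton X-100, shake for 20 minutes at 27°C, spin at about 16,000 g for 15 minutes, and wash twice in water with the same spin.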